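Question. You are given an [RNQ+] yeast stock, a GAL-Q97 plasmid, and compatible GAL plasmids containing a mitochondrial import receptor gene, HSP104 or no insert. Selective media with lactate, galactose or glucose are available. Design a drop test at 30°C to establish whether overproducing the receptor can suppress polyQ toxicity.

Model answer. Because the promoters match, the threat and the safeguard will appear together, and a safeguard that develops slowly can be overtaken before it shows. Q97 aggregates in most expressing cells within hours, so plating uninduced cultures could make an effective receptor seem useless.

Even Hsp104 can give just scattered colonies that way, whereas overnight preinduction yields even rescue with vector still inhibited. Cells probably lose their Rnq1 seeds gradually and then grow out.

Therefore grow fresh, independent transformants of all three kinds in lactate, and shift a portion of each into 2% galactose overnight. Equalize densities and spot tenfold dilutions of both sets on galactose and glucose. Judge the receptor mainly by reproducible, uniform growth above vector after preinduction. Count isolated colonies in the direct set as well, taking those that recur only with the receptor or Hsp104 as support for suppression.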